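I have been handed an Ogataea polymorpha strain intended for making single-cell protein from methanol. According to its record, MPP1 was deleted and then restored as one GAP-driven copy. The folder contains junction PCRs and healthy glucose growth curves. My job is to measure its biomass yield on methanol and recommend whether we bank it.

That lone GAP copy is the only Mpp1 source. It may miss the native rise on methanol, weakening target expression and growth in ways glucose curves cannot reveal. I am extrapolating from related yeasts, so I need to check. I will compare one, two and three copies with a native-promoter complement, measuring activator and target transcripts through four hours of induction, then growth and formaldehyde over several days. I will bank the lowest dosage matching control growth and clearance. If we need responsiveness to methanol concentration, I will keep the native promoter.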